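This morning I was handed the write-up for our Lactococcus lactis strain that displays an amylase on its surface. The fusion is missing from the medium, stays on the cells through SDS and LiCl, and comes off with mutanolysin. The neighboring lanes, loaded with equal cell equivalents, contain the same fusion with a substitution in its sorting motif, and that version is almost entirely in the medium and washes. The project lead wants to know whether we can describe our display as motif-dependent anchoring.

Could the fusion simply be stuck in the wall? That would be a real concern if I had only the first set of lanes, because firm non-covalent binding can give the same pattern without any help from sortase. But the version with the altered motif is already on the blot, and it leaves the cells. Stickiness or trapping alone is therefore not what keeps this amylase in place. I can read the fractions at face value, so I will report motif-dependent anchoring, show both constructs and send off the draft.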